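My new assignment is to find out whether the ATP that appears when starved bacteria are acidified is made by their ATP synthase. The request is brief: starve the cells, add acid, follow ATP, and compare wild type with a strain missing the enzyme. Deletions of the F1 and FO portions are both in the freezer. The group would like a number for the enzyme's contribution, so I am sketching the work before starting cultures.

Above all, I must give every starved strain a parallel glucose pulse before calling any of them a blank. Glucose supplies ATP without the synthase, so it reveals whether the other routes survived starvation. An F1 deletion can lose those too, and subtracting its flat acid trace would hand the synthase all the credit. I will thaw both mutants, since an FO deletion that handles glucose normally may still show an acid rise.

I need to confirm that no wild-type copies remain, especially in a polyploid such as Zymomonas. Its mutants are acid-sensitive and require oxygen, so I will start with equally aerated cultures near pH 6. Starvation will last about three hours at 30 °C, in 100 mM potassium phosphate at pH 6.9 plus 2 mM magnesium sulfate. For pulsing I will use 10 mM phosphate, having titrated enough HCl for a 3.5-unit drop. Each batch gets split three ways, for acid, mock and glucose to 5 mM.

Baselines may differ, so I want ATP per biomass beside the fold changes. My response measure is R(t) = [ATP(t) − ATP(0)]pulse − [ATP(t) − ATP(0)]mock.

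I will open the glucose data first. A mutant far below wild type is out as a blank, even if it plates well. With one that keeps up, R(wild type) − R(mutant) after acid is my provisional figure, and whatever rise it retains goes down as unexplained. If neither keeps up, the group gets no number. Little is known about why these mutants differ, so I cannot assume which will pass.

I will also assay ATP hydrolysis in washed membranes from each strain, plus wild type given 30 minutes with the FO inhibitor DCCD at 100 µM. That can reveal active F1 in the FO deletion, though it cannot prove synthesis. None of this will tell me whether growing cells use oxidative phosphorylation.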